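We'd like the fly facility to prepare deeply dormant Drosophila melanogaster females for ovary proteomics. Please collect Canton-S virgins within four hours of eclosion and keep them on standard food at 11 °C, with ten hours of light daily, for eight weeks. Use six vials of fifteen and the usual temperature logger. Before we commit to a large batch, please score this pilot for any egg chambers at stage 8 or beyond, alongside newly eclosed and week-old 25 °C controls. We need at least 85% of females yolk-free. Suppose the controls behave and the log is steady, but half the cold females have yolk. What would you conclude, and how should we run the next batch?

Eight weeks at 11 °C is being asked to deliver a deeper version of the state reached after two or three, and I am not sure it does. Reproductive dormancy in D. melanogaster is shallow. Cold greatly slows and restrains ovarian development, but females can resume yolk deposition during a prolonged stay without any warming. A longer hold could therefore give fewer yolk-free flies.

The ordinary explanations look weak in the outcome described. A steady log argues against a warm excursion. Collection within four hours, supported by yolk-free newly eclosed controls, makes it unlikely that half the females entered the cold already vitellogenic. The week-old controls show that the stock matures and that the scorer recognizes yolk. With about ninety females, a result near 50% is also too far from 85% to blame on sampling.

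What those controls cannot tell me is what happened between collection and week eight. Half the females may never have arrested, which is plausible because Canton-S stocks kept in different laboratories need not respond alike. Alternatively, nearly all may have arrested and some later escaped. Both histories give the same final count, yet the first calls for different conditions or flies, while the second calls only for an earlier harvest. I suspect escape, but one endpoint cannot establish it. The distinction also matters for proteomics, since a few yolky ovaries can contribute disproportionate protein to a pool of tiny arrested ones.

I would conclude only that this stock misses the target at eight weeks, without deciding that it cannot become dormant. For the next batch, I would keep the conditions and plan a three-week harvest, with enough extra vials to score about sixty females just beforehand. If at least 85% are yolk-free, harvest the rest then, leaving out visibly yolky ovaries, and describe them as three-week dormant ovaries. If that sample also falls well short, prolonged holding is not the main explanation, and I would pilot a more dormancy-prone line before scaling up.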